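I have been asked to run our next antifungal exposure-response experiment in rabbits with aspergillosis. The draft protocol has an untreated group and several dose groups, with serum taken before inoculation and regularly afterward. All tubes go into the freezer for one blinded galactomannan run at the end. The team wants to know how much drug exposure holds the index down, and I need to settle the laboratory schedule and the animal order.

Assaying everything at the end is customary, but it would tell me too late if a rabbit was positive before infection. Such animals can stay high throughout, mimicking treatment failure, and subtracting baseline won't reliably recover a masked response. So I'll assay during acclimatization, prespecify a cutoff starting from 0.5, rebleed positives, and replace those that persist. I'll test again within a day before inoculation and read those results before randomizing. Later tubes can wait. How often this happens is poorly established, so my first batch will guide how many reserves I order.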